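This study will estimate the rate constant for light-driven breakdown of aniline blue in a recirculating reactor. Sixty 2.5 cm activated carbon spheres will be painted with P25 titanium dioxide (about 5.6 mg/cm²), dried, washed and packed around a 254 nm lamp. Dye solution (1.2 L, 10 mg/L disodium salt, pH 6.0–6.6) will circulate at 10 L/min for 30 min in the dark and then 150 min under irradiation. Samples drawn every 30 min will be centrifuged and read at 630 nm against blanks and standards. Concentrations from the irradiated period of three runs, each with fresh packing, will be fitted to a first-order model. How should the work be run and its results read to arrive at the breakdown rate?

Let's put the dye and the packing side by side. We have 12 mg of dye against roughly 490 cm³ of spheres, probably a few hundred grams of activated carbon, carrying about 6.6 g of titania. Uptake of only around 0.05 mg per gram would remove all the dye. Even with a bulky anion and partly blocked pores, the capacity is likely to be far greater, and absorbance at 630 nm cannot tell adsorption from breakdown.

Does our dark half hour deal with that? It would if uptake had finished, but diffusion into 2.5 cm spheres is likely to take many hours or longer. Fast circulation thins the outer liquid film without speeding transport inside the pores. Adsorption will therefore continue under the lamp and can itself look first order. Fresh packing renews that sink each time, so three runs could agree closely and share the same large bias.

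We also have direct photolysis at 254 nm. That counts as light-driven breakdown, so it matters only if we credit the rate to titania, in which case we need a lamp-only comparison.

As planned, then, we will get an apparent removal constant that probably overstates breakdown. We should pair the irradiated runs with full 180-minute dark runs on identically prepared fresh packing, matching flow, temperature and pH, and sampling more often if the colour disappears quickly. If both curves are first order from minute 30 onward, the light constant minus the dark constant estimates the extra removal due to light. Because adsorption and reaction need not add independently, we should also extract the spheres, checking recovery on the dark packing, and compare total intact dye. If dark uptake swamps the difference, we need to pre-equilibrate the packing until the dark concentration holds steady, or use a nonadsorbing support. The resulting rate describes loss of the chromophore and does not establish mineralisation.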